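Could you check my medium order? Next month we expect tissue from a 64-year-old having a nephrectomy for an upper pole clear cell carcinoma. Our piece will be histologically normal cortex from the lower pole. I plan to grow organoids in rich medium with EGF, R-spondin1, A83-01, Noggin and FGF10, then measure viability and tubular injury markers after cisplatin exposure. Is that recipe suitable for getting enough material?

Yes, order the full recipe. A leaner medium is called for when the aim is to grow the carcinoma itself. Common adult renal cancers form organoids without R-spondin1 or A83-01, so supplying those factors costs money and risks helping normal cells that came along with the tumour. Your piece, however, is normal cortex, and its tubular cells are exactly what a cisplatin injury assay needs. Taking away either factor would reduce their growth.

Ask pathology to cut your sample with a clean blade and send it in its own container. Mince and digest it, embed the cells in Matrigel, and include 10 µM Y-27632 for the digestion and the first week. Feed with the rich medium throughout expansion, and passage as the domes fill. Freeze some early material so that you can repeat the experiment with the same donor.

Once you have enough for replicate wells and vehicle controls, begin the cisplatin series. Keep both R-spondin1 and A83-01 on the order.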